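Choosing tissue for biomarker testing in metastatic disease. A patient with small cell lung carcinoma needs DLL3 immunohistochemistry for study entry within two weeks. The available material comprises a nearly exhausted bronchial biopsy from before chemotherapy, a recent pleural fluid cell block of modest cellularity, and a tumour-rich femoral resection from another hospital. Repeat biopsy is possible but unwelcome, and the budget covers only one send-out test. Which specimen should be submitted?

I would submit the pleural fluid cell block, provided the study accepts cytology and a fresh H&E shows enough tumour. It reflects the current disease and has not been decalcified. The femoral resection has probably been through acid, which can weaken staining and risk a false negative. With clone SP347, a day or more in strong acid may also give negative cells false membranous staining, whereas true expression is typically granular and cytoplasmic. The bronchial biopsy may cut out.

Before sending, ask the testing laboratory about accepted fixatives and minimum cellularity, often around 100 viable tumour cells. Confirm that the block was formalin fixed, since alcohol-based preparations may not be validated and methanol can weaken staining. Have a pathologist count the tumour cells, using existing TTF-1 or INSM1 stains to distinguish them from lymphocytes. Send the block itself or freshly cut 4 µm sections on charged slides, with minimal refacing.

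Ring the other hospital today as well, because soft tumour from a femoral resection is often processed without decalcification. Such a block would become my first choice if it can arrive in time. Otherwise, ask which decalcifier was used and for how long. A block decalcified in EDTA or buffered formic acid is an option only if that process is validated and the study accepts it.

If neither specimen qualifies, check whether the bronchial biopsy has enough tumour left or any stored unstained sections, and whether pretreatment tissue is allowed. Otherwise, any reaccumulated effusion could provide a richer cell block. Rebiopsy is the last resort, but decide within two or three days to leave time for the result.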